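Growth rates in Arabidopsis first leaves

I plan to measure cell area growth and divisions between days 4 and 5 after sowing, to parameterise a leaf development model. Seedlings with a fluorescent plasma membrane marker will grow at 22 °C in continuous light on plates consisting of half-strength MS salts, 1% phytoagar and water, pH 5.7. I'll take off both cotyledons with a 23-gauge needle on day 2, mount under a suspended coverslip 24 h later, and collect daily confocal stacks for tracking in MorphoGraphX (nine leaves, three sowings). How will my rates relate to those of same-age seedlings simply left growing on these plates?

The comparison depends on what feeds the first leaves once the cotyledons are gone. In Arabidopsis, the cotyledons hold most of the seed's oil and protein reserves, and then become the seedling's main photosynthetic organs. On day 2 those reserves are still being mobilised, and the first leaves are tiny primordia that depend on imported carbon.

Your plates contain salts, agar and water, with no sucrose. Removing both cotyledons therefore takes away most of the stored carbon and nearly all the photosynthetic area, with nothing to replace them. Continuous light helps little when only the hypocotyl and primordia remain to use it. For this to be negligible, those tissues would have to supply about as much as two expanded cotyledons, which is implausible. Sugar shortage suppresses TOR signalling, cell division and growth, and it will have had two days to act before your measurement starts.

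Wounding and mounting could also slow growth, but I would expect them to matter much less. The acute wound response should have largely subsided by day 4, and a suspended coverslip avoids most compression. Recovery time does not restore the carbon supply, however.

I would expect your area growth and division rates to be substantially below those of intact seedlings, possibly close to arrest, with leaves that are also developmentally younger on day 4. Division and expansion need not fall in proportion, so a single correction factor would not rescue the model parameters. Add about 1% sucrose if you need the dissection, then compare leaf size and cell number on days 4 and 5 with intact siblings dissected only at the time of imaging. Sucrose itself alters growth, so include intact seedlings on your original plates if that is the condition the model should represent.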